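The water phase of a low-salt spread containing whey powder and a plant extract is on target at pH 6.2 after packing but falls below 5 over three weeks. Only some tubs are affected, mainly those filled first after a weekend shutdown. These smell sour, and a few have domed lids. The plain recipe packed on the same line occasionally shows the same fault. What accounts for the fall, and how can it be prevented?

The fall is almost certainly microbial fermentation, most likely by lactic acid bacteria growing in residues or standing water over the weekend. The first product through picks them up, and they turn whey lactose into acid, with gas-forming strains or accompanying yeasts or coliforms doming the lids. Low salt and pH 6.2 do little to restrain them. The fault in the plain recipe makes the extract an unlikely source.

Hold the affected runs, discard spoiled tubs and assess stock already dispatched, including testing for Listeria, since these conditions could also support pathogens.

At the next start-up, sample the first rinse water, the water phase before and after pasteurisation, and the first, middle and last tubs. Test these and some spoiled tubs for lactic acid bacteria, yeasts and Enterobacteriaceae. Clean pasteurised water phase with counts falling through the run points to downstream equipment, so swab filler nozzles, valves, dead legs and the remelt loop. High counts in the feed tank point to held-over water phase, a dirty tank or inadequate pasteurisation.

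Clean and drain the line at shutdown, then clean and sanitise again just before restarting. Remove all fat with a hot caustic wash first, because it shields organisms from sanitiser, and replace worn seals. Make the water phase fresh, pasteurise it at around 80 °C for 30 seconds, and use it promptly or chill it below 5 °C. Carry no rework over the weekend.

If faults persist, strip the suspect section to remove biofilm and check droplet size, since coarse start-up emulsion allows more growth. Divert product until the line is steady. For extra protection, consider pH 5.0 to 5.3 with about 0.1% potassium sorbate, where permitted, checking flavour and protein stability.

Verify the fix over three start-ups. Holding early tubs at 25 °C for five to seven days and checking pH gives an early warning.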